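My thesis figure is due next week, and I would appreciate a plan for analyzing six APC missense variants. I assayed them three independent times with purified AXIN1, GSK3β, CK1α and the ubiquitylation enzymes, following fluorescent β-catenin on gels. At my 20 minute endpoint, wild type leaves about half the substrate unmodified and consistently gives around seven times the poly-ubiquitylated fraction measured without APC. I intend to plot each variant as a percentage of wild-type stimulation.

Your intended plot is appropriate. Partial GSK3 inhibition is needed when AXIN1 and its kinases convert so much β-catenin alone that variants crowd together. Your sevenfold separation, with substrate to spare, shows that this is not happening, so use the existing data. Take f as the β-catenin signal above the di-ubiquitylated band divided by the lane total. Plot 100 × [f(variant) − f(no APC)]/[f(wild type) − f(no APC)] for each experiment, and treat variants with indistinguishable values as one tier.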